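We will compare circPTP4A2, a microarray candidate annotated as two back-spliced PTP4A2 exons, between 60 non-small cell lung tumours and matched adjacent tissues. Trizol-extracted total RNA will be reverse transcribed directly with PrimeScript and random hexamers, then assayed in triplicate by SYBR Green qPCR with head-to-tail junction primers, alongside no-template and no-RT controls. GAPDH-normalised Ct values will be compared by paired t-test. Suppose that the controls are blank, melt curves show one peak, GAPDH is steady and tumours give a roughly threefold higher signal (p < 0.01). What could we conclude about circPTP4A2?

My first thought is that these primers detect a junction, and a linear RNA could carry the same one through a tandem exon duplication or trans-splicing. Blank no-RT controls exclude amplification of genomic DNA, but not transcripts from a rearranged gene, and a tumour-specific rearrangement would not cancel in pairing. To produce a threefold average shift across 60 pairs, though, the same exons would have to be duplicated in many independent tumours, which is improbable. Trans-splicing and template switching during reverse transcription are usually minor, yet would have to supply most of the tumour signal. Ordinary back-splicing is much the likelier source.

What else differs between the tissues? GAPDH often rises in lung tumours, but here it is steady, and a rise would understate the increase anyway. Reverse transcriptase can travel repeatedly around a small circle and inflate its signal, but it copies the same circle in both tissues, so that should largely cancel. Cell composition does not cancel, since tumour and adjacent lung contain different proportions of epithelial, stromal and immune cells. That limits which cells I can credit, while leaving the tissue-level difference intact.

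I would conclude that circPTP4A2, measured by its junction, is roughly threefold more abundant in these tumours than in matched adjacent tissue, a shift of about 1.6 cycles. Sequencing the amplicon and testing RNase R resistance in a few samples would confirm its identity, and I expect both to agree. The result does not show that it drives cancer or rises independently of linear PTP4A2.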